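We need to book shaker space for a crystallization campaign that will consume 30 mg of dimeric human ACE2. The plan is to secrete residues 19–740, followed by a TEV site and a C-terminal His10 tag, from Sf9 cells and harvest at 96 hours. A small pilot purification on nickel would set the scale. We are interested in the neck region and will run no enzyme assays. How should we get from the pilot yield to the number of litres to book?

Put the T371W mutation into the construct before running the pilot. The reason follows from what a nickel yield measures:

Yield per litre = ACE2 secreted per litre × fraction still tagged × recovery of tagged protein.

It is natural to read a low yield as a low first term and order more culture. For this ectodomain, however, secretion is normal and the second term collapses. ACE2 is a zinc carboxypeptidase, and it trims away its own C-terminal His tag during culture. Scaling up wild type mostly scales up the protein that runs through the column.

T371W obstructs the substrate pocket, preserves the tag and leaves the dimer intact. Grown without EDTA, it gives about 10 mg/L, so:

Volume = 30 mg ÷ 10 mg/L = about 3 L.

If you needed active enzyme, you would protect wild type with 1 mM EDTA from infection and restore zinc before assays. At 1 mg/L or less, that would take at least 30 L. EDTA lowers the mutant's yield just as far, so leave it out. Book about 3 L for T371W, plus a margin for later purification steps.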